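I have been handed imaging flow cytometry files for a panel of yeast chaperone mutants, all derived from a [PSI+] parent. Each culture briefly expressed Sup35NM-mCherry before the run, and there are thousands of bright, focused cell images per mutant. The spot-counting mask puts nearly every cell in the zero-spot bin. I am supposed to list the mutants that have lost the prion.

I can't make that list yet. With this tag, even [PSI+] cells usually look smooth, probably because proteolysis frees glowing fragments that cannot enter aggregates. A cytometer sees those just as a microscope does, and collecting more cells won't remove the bias. I'll mark the spotless mutants undetermined and request a run with Sup35NM-GFP, including the parent and a [psi-][pin-] strain induced identically. Only if the mask finds clear spots in the parent will I accept that a mutant resembling the negative control has lost the prion.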